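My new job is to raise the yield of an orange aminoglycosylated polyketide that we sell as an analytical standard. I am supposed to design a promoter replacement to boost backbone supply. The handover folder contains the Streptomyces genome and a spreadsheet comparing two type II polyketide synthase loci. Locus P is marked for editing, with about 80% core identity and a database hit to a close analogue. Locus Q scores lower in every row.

The promoter is wasted if P makes something else. Moderate core identity mainly indicates kinship, so Q could be responsible even without the analogue hit. Before ordering anything, I'll locate the aminosugar and glycosyltransferase genes with tblastn. If Q contains them and a complete minimal synthase, I'll treat Q as the source of the whole compound and drop P as the presumed backbone supplier. This clue has a mixed record elsewhere and could mislead me. I'll therefore confirm that deleting Q's ketosynthase stops production, and that complementation rescues it, before replacing promoters.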